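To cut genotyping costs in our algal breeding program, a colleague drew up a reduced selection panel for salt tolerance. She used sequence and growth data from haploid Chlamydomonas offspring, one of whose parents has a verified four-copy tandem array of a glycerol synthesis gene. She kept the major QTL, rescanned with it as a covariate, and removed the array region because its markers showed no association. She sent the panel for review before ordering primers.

Hold the order. Arrays can change size within one cross while nearby markers remain intact, so both scans could miss a useful dosage effect. Estimate copies in every phenotyped offspring as deduplicated repeat depth divided by single-copy flanking depth. Regress growth on copies, major-QTL genotype and their interaction, then inspect the slope and confidence interval within each genotype. Discard the locus only if a worthwhile gain is excluded in both. If copies help and markers predict them poorly, the panel needs a quantitative copy assay.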